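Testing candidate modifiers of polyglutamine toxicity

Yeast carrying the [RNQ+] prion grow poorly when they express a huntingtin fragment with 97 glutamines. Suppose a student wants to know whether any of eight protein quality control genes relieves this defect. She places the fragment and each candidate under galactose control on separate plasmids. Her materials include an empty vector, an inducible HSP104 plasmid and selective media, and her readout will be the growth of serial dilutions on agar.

Her most consequential choice is when induction begins. Strongly expressed Q97 aggregates in nearly all expressing cells within roughly six hours. If cells first meet galactose on the plate, the suppressor has little time to work, and even Hsp104 may produce just a few colonies. A night in liquid galactose allows such suppressors to give uniform spots while inactive genes still fail. The likely reason is progressive loss of Rnq1 seeds followed by outgrowth of protected cells.

1. Transform one [RNQ+] stock with all constructs at the same time. Old suppressor strains may have lost seeds and become misleadingly resistant.
2. Grow independent transformants, including both controls, in selective lactate at 30°C.
3. Divide each culture. Incubate one part overnight in selective medium with 2% galactose and keep the other growing in lactate.
4. Bring all cultures to equal density and spot tenfold dilutions on selective galactose and glucose.
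5. Identify hits chiefly by reproducible, even growth of preinduced cells beyond the matching vector. Their glucose spots report survival as well as loading and need not match.
6. Count isolated colonies from the lactate cultures. Those that recur only with a candidate are evidence of suppression.
7. Retransform hits and confirm continued Q97 expression, since preculture can enrich unrelated escapers.
8. Compare Rnq1 in supernatant and pellet. Also express each hit without Q97 and compare soluble Rnq1 with vector after one and seven days. Seed loss is a mechanism of suppression, but it does not establish protection of cells that keep the prion.

Support for this procedure is qualitative, and the seed explanation is largely inferred. Pilot both routes, adjusting induction until Hsp104 grows evenly and vector remains inhibited. Avoid prolonged passaging, which can raise soluble Rnq1 even in controls. Direct spotting still suits tests of immediate protection and may suffice for fast-acting or constitutive suppressors.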